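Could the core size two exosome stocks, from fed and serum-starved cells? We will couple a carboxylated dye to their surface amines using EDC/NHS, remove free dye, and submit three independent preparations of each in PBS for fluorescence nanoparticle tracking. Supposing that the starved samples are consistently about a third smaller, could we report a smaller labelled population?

Yes, you could. Amide coupling followed by sizing does recall a known difficulty, in which fastening a soft object to a support changes what gets measured. Exosomes anchored by EDC/NHS to a carboxyl/methyl monolayer on gold look flatter and about half as large as on poly-L-lysine/glutaraldehyde mica. The surface probably pulls on their membranes, and may also burst or select them, which a volume correction cannot repair.

All of that needs a surface to hold the vesicle. Your bonds join it only to small dye molecules, and tracking obtains size from free diffusion in liquid. There is nothing for it to spread against and no capture step. Send the samples as planned. We will run them with identical settings, and you can report the difference in hydrodynamic diameter.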